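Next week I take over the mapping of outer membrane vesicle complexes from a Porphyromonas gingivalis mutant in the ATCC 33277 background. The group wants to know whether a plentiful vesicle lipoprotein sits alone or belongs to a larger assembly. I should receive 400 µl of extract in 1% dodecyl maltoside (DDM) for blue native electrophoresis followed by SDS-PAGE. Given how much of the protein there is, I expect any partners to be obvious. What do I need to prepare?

Abundance will not protect me here. If I load this extract as supplied, most proteins will smear through the native lane and become horizontal streaks in the second gel. Since I recognise partners by aligned spots, I could overlook a major complex and wrongly call the lipoprotein solitary.

The step that matters most is a single ultrafilter wash before the dye goes in. It is known to give considerably better resolution in this background, so I will use it from the outset, with these starting settings.

1. I will chill 200 µl of extract and add 1.8 ml of cold native sample buffer made with 0.5% DDM.
2. I will centrifuge this through a 100 kDa ultrafilter, cold and at around 3,000 × g, until the retained volume is 200 µl again.
3. I will repeat the protein assay and look for the lipoprotein in the flow-through, so that I know what I am loading.
4. With the gel ready, I will add 0.5 µl of 5% Coomassie G-250 for every 20 µl and load.
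5. I will soak the finished lane in reducing SDS buffer, run the second dimension and identify spots in the lipoprotein's column as candidate partners. Smaller subcomplexes could be products of dissociation, so I will note those separately.

A further wash in 0.1% DDM also works, but it has not been shown to do better, so I will leave it out.

Should smearing persist, I will compare equal protein from washed and untreated extract side by side. With both smeared, I would try a glycerol gradient, ultracentrifuge the fractions and load the resuspended pellets. That route yields distinct complexes where direct loading smears, though it may not rescue a failed wash.

I will order the 100 kDa filters now and make my first map from extract washed once.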